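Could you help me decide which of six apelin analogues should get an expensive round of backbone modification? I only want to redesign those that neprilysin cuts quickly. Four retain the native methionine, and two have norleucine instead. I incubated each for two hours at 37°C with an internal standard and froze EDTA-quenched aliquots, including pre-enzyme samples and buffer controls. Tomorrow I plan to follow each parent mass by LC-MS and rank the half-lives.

Widen the acquisition before you rank anything. Methionine can oxidize during incubation, sometimes moving nearly half the peptide to a higher mass in two hours. That material is uncut, but your method would score it as digested, and you could redesign four analogues needlessly.

Run full scans of each analogue's earliest and latest aliquots. Look for fragments and for full-length ions at m/z = (M + 15.999n + 1.007z)/z, with average mass M, charge z and n = 0, 1 or 2 added oxygens. Monitor every form you find, keeping charge states consistent.

For every aliquot, add the oxidized areas to the unmodified area, divide by the internal standard area, and normalize to the pre-enzyme value. Subtracting your buffer controls cannot replace this, because oxidation may depend on the enzyme preparation. Evidence on that is limited, so let your own samples show its extent.

Fit half-lives only where the total falls and fragments grow, and prioritize those analogues. Before calling the others resistant, confirm that your enzyme cleaves angiotensin II. List oxidation separately, since it could reduce potency.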